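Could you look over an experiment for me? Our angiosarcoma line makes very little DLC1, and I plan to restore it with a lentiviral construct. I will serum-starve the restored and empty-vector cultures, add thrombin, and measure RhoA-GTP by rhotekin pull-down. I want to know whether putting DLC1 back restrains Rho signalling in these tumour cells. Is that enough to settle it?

Add live imaging. In human umbilical vein endothelial cells, overexpressed DLC1 blocks thrombin-induced Rho activation at the basal membrane, yet whole-culture pull-downs still show activation. Your line may or may not behave likewise. Express the active-Rho sensor dT-2xrGBD weakly, and film DLC1-expressing, empty-vector and GAP-dead R677E cells by total internal reflection fluorescence microscopy. Take frames every 10 seconds, from 3 minutes before thrombin until 12 minutes after. Divide each cell's signal by its baseline and compare at 2 minutes. Run the pull-down on matched cultures, and judge DLC1 with both results in hand.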